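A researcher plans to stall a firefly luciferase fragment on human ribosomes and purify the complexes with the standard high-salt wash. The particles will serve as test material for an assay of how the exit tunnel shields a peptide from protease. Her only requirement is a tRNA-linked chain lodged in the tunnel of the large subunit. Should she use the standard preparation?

Question 1. When can this preparation lead to a mistaken conclusion?

It can mislead when a co-purifying chaperone is taken to be a partner of the chain. The washed particles lose most of their small subunits and carry roughly one Hsp70 per five large subunits, whether the chain is short or long. This Hsp70 crosslinks to ribosomal protein eL24, so its presence is not evidence of binding to luciferase.

Question 2. Does that difficulty affect her purpose?

It does not, because she is making no claim about chaperone binding and does not require an intact 80S ribosome. The particles keep about one tRNA-linked chain per 60S, which is exactly what her assay calls for. Locating the Hsp70 with chain-free controls and crosslink maps would not change her choice.

Question 3. How should she proceed?

She should make her routine check for peptidyl-tRNA, running the product on a neutral gel and confirming that RNase shifts the chain to a lower apparent mass. She should keep the standard wash and go ahead with the protease assay.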